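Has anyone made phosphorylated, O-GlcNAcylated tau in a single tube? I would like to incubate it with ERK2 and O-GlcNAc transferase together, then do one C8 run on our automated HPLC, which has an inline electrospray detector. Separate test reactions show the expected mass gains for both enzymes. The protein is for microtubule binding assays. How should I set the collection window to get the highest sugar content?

Best answer: Any window you labeled "enriched" would probably have the crude mixture's sugar content. Your tau would reach C8 already phosphorylated, which erases detectable O-GlcNAc enrichment, and changing detectors cannot restore separation.

Split the reactions. Use the transferase alone, collect small C8 fractions, and check with your electrospray readings that sugar content varies among them. Bank the best, then desalt, reglycosylate and rerun the others. Apply ERK2 to the banked material last. Early phosphate offers only a moderate gain in glycosylation, while early sugar leaves ERK2's total phosphate addition nearly unchanged.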